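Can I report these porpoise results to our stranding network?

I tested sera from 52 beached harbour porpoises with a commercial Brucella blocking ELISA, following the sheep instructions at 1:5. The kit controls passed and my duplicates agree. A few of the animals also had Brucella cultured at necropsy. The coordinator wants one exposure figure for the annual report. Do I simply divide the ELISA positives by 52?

Best answer: Titrate porpoise sera of known status before calculating anything. Anything hindering the kit's antibody counts as inhibition, so the sheep dilution may inflate your figure, as it does in dolphins.

Test your culture-positive sera alongside dozens from previously seronegative captive porpoises without wild contact or suggestive illness. Strandings of unknown status cannot serve as negatives. Use duplicate twofold dilutions from 1:5 to 1:40, discard those giving false positives, and retest your survey at whichever remaining dilution catches the most confirmed cases. If you cannot obtain negatives, label the figure unvalidated.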